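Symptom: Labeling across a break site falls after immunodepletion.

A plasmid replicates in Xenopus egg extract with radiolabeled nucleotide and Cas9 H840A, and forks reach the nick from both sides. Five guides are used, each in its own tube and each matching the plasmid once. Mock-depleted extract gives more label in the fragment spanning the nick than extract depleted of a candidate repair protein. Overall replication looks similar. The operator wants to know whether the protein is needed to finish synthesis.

Interpretation: Treat this as a probable depletion phenotype. Cas9 can itself suppress completion when several targets are stacked on one molecule, possibly because bound enzyme obstructs repair. Here the guides are in separate tubes, so each plasmid has only one target in use. The substrate needs no redesign, and the standard analysis applies.

Procedure:

1. Set up mock-depleted extract, depleted extract, and depleted extract supplemented with the purified protein. Pair each with a nuclease-dead Cas9 reaction.
2. Confirm that no guide recognizes the loading control. Add the Cas9 complex for the final ten minutes of licensing.
3. Run early samples undigested. Calculate the collapsed fraction as f = 2L/(L + C), where L and C are the linear and circular monomer signals. If the linear band is hidden, use f = 2(1 − C/C₀), where C₀ is the peak circular signal in the nuclease-dead reaction. Do this for every guide and extract, remembering that fast repair lowers the estimate.
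4. At about two hours, recover DNA with phenol–chloroform. Spin columns lose the large repair products.
5. Digest the DNA. Divide the signal in the nick-spanning fragment by that in a control fragment, then divide by the same ratio from the matched nuclease-dead reaction.
6. Compare each value with its own no-repair expectation of 1 − f/2, adjusted for replication efficiency. For example, 40% collapse would leave 0.80 of the control signal without any repair.
7. Plan about six replicates, because single-target measurements are noisy.

Decision: If mock-depleted reactions exceed their baseline, depleted reactions stay at theirs, and the purified protein restores the excess, conclude that the protein is needed for detectable completion in this assay. If adding it back fails, check its activity and whether a binding partner was removed with it.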